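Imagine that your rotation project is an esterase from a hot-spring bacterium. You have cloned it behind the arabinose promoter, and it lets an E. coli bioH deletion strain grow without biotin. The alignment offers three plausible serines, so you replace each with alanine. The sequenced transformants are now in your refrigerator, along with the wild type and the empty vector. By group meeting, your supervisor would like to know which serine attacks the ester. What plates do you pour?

The plate that answers the question has no arabinose in it. That may surprise you, but a cell gets by on a few hundred molecules of biotin. Induce, and you make roughly fifty times more enzyme, so even a mutant missing its nucleophile may keep up. All three serines could look dispensable.

So pour M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, your antibiotic, and 0.1 U/mL avidin to mop up stray biotin. On glycerol, the promoter leaks a little. Pour a second batch with 0.02% arabinose, and a third with biotin and no avidin to show that everything is alive. Streak all five strains on each.

Does the wild type grow uninduced while the vector fails? Then read that plate. If the wild type needs help, give it the smallest effective dose of arabinose.

Now suppose a mutant grows only with induction. That is a strong candidate, as is one that fails both ways. Either could simply be unstable, so purify it and compare it with the wild type from 3 to 100 nM.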